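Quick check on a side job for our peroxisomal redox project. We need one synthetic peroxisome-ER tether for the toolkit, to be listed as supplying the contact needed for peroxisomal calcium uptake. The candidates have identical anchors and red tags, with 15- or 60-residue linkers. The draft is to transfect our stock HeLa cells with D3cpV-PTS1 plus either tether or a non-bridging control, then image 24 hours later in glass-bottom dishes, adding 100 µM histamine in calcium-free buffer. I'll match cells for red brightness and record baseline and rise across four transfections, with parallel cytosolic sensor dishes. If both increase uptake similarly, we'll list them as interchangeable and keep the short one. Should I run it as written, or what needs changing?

Suppose both tethers raise the peroxisomal response equally, and we ask how that could happen without their being equivalent. They might alter ER calcium release, but the parallel cytosolic dishes should reveal a substantial change, and calcium-free buffer removes influx. Anchor overexpression or red fluorescence leaking into the measurement should also affect the brightness-matched, non-bridging control. Sensor saturation could flatten a difference, although a response that can still rise above control gives us some reassurance about its range.

The harder rival comes from the cells. Stock HeLa already hold many of their peroxisomes against the ER through ACBD5 and the VAP proteins. A synthetic tether could simply catch more peroxisomes, or hold them nearby for longer, while the native proteins form the junction that supports calcium transfer. Either linker might do that equally well, even if only one could make a working contact itself. The difference between 15 and 60 residues could matter for reach and membrane spacing, and native tethers could conceal it.

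Nothing in the draft separates those readings. The non-bridging control shows that bridging matters, but leaves native contacts in place, and four transfections would reproduce the same ambiguity. We could fairly say that both enhance uptake in normal cells. The toolkit entry, however, promises that the construct supplies the required contact, which someone will rely on in cells lacking it.

That claim needs a rescue. Removing ACBD5 is cleaner than removing the VAPs, which serve many other organelles, and parental cells tell us both the size of the deficit and what restoration looks like.

Run the same comparison in ACBD5-knockout HeLa, with parental cells alongside to confirm that uptake falls with the non-bridging control. List the tethers as interchangeable, and keep the short one, only if both restore uptake similarly. Masking by native contacts is a risk rather than an established fault, but I am confident that stock cells alone cannot support the listing.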